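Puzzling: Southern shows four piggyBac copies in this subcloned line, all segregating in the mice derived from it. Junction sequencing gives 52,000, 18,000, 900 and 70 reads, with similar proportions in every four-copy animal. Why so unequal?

Most likely the four junctions simply amplify with different efficiencies. All four copies are inherited and the proportions repeat between animals, so the bias belongs to the loci and is not mosaicism. A junction that amplifies 20% less per cycle ends up about 800-fold behind after 30 cycles.

1. Fragment length is the main suspect if you used a restriction digest. Long fragments amplify and cluster poorly, while very short ones are lost in cleanup. A second enzyme or random shearing should change the ranking.
2. GC-rich or structured flanks amplify badly. Try a GC-tolerant polymerase with 1 M betaine or 3 to 5% DMSO, and fewer cycles.
3. Repetitive flanks lose reads at the mapping filter. Longer paired reads or the opposite transposon end may rescue them.

To distinguish these, look up each site's distance to the nearest restriction site and its GC content, then count its junction sequence in the raw reads. Plenty of raw reads but few mapped ones indicates filtering.

Confirm the 70-read site with a flanking primer and a transposon primer, and check that it cosegregates with a Southern band, since a weak artefact could be standing in for a missed fourth copy. If it does, your map is complete and the library needs no fixing. Genotype by three-primer PCR, and use droplet digital PCR if you need dosage.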